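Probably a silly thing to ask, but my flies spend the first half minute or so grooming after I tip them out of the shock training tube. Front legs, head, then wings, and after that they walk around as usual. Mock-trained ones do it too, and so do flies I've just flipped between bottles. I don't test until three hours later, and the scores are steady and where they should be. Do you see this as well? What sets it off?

Yes, this is normal, and flies commonly do it after any transfer. Being tipped and knocked about deflects their mechanosensory bristles and can leave specks of dust or food on them, both of which trigger grooming. The startle of handling probably contributes too. The order you describe fits the usual front-to-back sequence, in which cleaning the head with the front legs takes priority over cleaning the abdomen and wings.

Your mock-trained and freshly flipped flies already provide the right control, showing that handling is enough to set it off without any shock. Half a minute of grooming is long over by a three-hour test, and with steady scores there is nothing to change.

If you ever test immediately after training, just give every group the same minute or two to settle before the choice. Otherwise, carry on as you are.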